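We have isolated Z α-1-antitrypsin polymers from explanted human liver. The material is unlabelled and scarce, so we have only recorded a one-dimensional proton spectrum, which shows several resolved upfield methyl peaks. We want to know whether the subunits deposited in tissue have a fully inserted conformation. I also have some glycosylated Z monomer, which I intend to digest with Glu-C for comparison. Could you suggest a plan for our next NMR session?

Spend that monomer on a chymotrypsin digest, even though much of it will be lost as covalent complex. You need cleavage at P1–P1′ to obtain a complete inserted strand. The P5–P4 cut made by Glu-C shortens it by four residues and shifts methyls around the base of sheet A by up to about 0.3 ppm. With so few resolved signals, that could make fully inserted subunits appear abnormal.

1. Check that the monomer's glycosylation matches the polymer's, since secreted and liver-retained protein carry different glycans.
2. After a pilot, incubate bovine chymotrypsin with antitrypsin at a molar ratio of about 1:1.5 overnight at 37 °C.
3. Add serine protease inhibitors and run anion exchange in 20 mM Tris, pH 8.0, with 0–1 M NaCl. Identify pure, free cleaved monomer by SDS-PAGE.
4. Acquire both spectra in one buffer at one temperature, and compare valines 145, 173, 311 and 321.

Evidence for liver polymers rests on only a few peaks. If you can spare monomer, record a Glu-C sample too and see which reference fits better.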